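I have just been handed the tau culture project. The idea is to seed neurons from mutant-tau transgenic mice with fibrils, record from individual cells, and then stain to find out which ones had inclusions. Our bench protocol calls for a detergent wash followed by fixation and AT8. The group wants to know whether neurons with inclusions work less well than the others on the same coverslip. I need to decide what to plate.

I should plate unseeded mutant-tau cultures and test the inclusion-negative neighbours against them. Our detergent wash removes soluble tau, and in seeded P301S neurons that can hide widespread diffuse and punctate AT8 staining. If a fraction f of my controls is equally impaired, I will measure only (1 − f) times the true effect. The evidence is thin and labs get mixed results, so I must check both staining and function here.

First comes a pilot of seeded and unseeded mutant cultures. I'll fix in 4% paraformaldehyde without detergent, permeabilise afterwards, and stain for AT8 and a neuronal marker. If negative cells are scarce, I'll reduce the dose or incubation. Failing that, unseeded cultures become my reference, and I cannot establish cell autonomy.

Next I'll record from four groups: mutant and wild-type, each seeded and unseeded.

If AT8 separates the pilot cultures, I'll stain recorded coverslips the same way and extract only sister coverslips, to confirm insoluble aggregates. I need a sensitive exposure for faint somata and neurites and a lower one for inclusions, both constant across conditions. Thresholds for somatic intensity, neuritic intensity and puncta density will start at the 95th to 99th percentiles of identically processed unseeded mutant neurons, though these aren't validated cutoffs.

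Blind to function, I'll score dense somatic aggregates as inclusions, and diffuse or punctate signal above baseline without inclusions as early pathology. Apparently unaffected cells must stay within baseline in the soma and every traceable process. Then I'll compare classes within coverslips and plot function against continuous AT8 burden.

If AT8 doesn't separate the pilot cultures, I'll classify inclusions blind with MC1, pFTAA or extraction, dropping those thresholds and the early class.

On either route, I'll vary my cutoffs and check whether negative neighbours function like unseeded mutant neurons. A deficit could mean undetected pathology or network effects.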